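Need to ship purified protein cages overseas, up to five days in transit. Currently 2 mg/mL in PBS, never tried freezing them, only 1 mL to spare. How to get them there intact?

Send them as a liquid at 2 to 8°C. Most protein cages tolerate a week in cold PBS, whereas an untested freeze risks aggregation, partly because phosphate buffer can acidify as it freezes. If your stock has already lasted that long in the fridge, you have good evidence this will work.

- Keep about 200 µL for testing and comparison, and record a DLS or size-exclusion profile before shipping.
- If the prep isn't sterile, use a low-binding 0.22 µm spin filter, provided the cages are well under 100 nm. Alternatively, add 0.02% sodium azide, unless they're destined for cells or animals.
- Split the rest between two 0.5 mL low-binding screw-cap tubes, since nearly full tubes limit damage from shaking. Seal them in a bag with absorbent material.
- Use a cold shipper rated for at least 120 hours, preferably longer, as an ordinary foam box lasts only a day or two. Condition the packs as directed, keep the tubes away from anything frozen and include a temperature logger.
- Dispatch on a Monday, avoiding holidays at either end. Customs is the likeliest delay, so have the recipient confirm permits first, and describe the contents as non-infectious purified recombinant protein for research, if accurate.

If you have a week, rehearse with 50 µL in the fridge and 50 µL at room temperature. If both look unchanged, a late parcel is little worry.

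Freezing is better only if they deteriorate in the fridge. In that case, exchange 50 µL into 20 mM HEPES pH 7.4, 150 mM NaCl and 10% sucrose, snap-freeze, thaw and check assembly. If it passes, treat the rest likewise and send it on about 15 kg of dry ice, declared as UN1845, with a courier who tops up.

On arrival, have the recipient spin at 10,000 g for five minutes, then compare concentration and size with your measurements.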